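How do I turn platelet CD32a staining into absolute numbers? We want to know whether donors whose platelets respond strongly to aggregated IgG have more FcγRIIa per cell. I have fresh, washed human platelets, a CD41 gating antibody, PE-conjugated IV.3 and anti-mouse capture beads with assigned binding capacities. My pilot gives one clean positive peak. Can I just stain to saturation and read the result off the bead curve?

**Best answer:** The usual approach is the one you describe, and its flaw is that IV.3 only prefers FcγRIIa. At saturation it can also bind FcγRIIb, inflating counts on cells such as basophils. For those cells, every measurement tube needs a pre-block with unlabeled, aglycosylated anti-FcγRIIb clone 2B6.

You are measuring platelets, however, and they lack FcγRIIb. There is nothing for 2B6 to block, so go ahead as usual, treating the time below as a starting point.

1. Keep the washed platelets cold in azide-containing buffer to limit changes in surface receptors during staining.
2. Titrate IV.3 on both platelets and beads, and choose a concentration on the plateau for both. Saturated beads do not guarantee saturated cells.
3. Add a validated Fc block, such as Human TruStain FcX. Compare staining with and without it, since some products and serum can compete with detection.
4. Add saturating IV.3-PE and your CD41 antibody, incubate for about 20 minutes, and wash cold. Prepare a fluorescence-minus-one (FMO) tube without IV.3 alongside.
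5. In every experiment, stain the beads with the same IV.3 concentration and acquire them at the same PE settings.
6. Gate single platelets. Fit log binding capacity against log fluorescence for the beads, convert both the stained and FMO signals, and subtract the converted FMO value.
7. Report antibody-binding sites per platelet. One antibody can hold two receptors, so this may undercount receptors by up to twofold.

Laboratories disagree about how much IV.3 cross-reacts, so check for yourself if you later move to leukocytes, by staining B cells with and without 2B6. For now, confirm that your gate excludes leukocytes and aggregates, then compare your donors directly.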